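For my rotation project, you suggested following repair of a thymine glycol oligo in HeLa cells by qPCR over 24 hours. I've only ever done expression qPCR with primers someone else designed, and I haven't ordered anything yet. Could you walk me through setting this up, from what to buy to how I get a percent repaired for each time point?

You'll transfect a damaged duplex, recover it over time and measure how much has become amplifiable. Thymine glycol partly blocks Taq, so repair brings the Ct earlier. Validate that in tubes first.

1. Order a purified oligo of about 120 bases with one thymine glycol, its undamaged twin and a complement, with phosphorothioate ends to slow degradation. Confirm length limits with the supplier. An intact complement would amplify and mask the lesion, so use a short one, about 30 bases spanning the lesion, with a blocked 3' end and no sites your primers can bind.

2. Use Primer3 to design two primer pairs melting near 60°C. Make the reverse test primer cover the lesion and end one base past it, so its penultimate base is an A opposite the thymine glycol. This tends to suppress unrepaired DNA better than flanking primers, probably by distorting pairing at the 3' end. The best position may vary with sequence, so also order versions ending one base earlier and later. The reference pair amplifies a lesion-free stretch of the same strand to correct for recovery. Have a colleague check the layout before ordering.

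3. Buy Taq-based SYBR mix, transfection reagent, Benzonase and a DNA cleanup kit that retains oligos. Avoid proofreading enzymes, which can nearly erase the discrimination, possibly by trimming the primer.

4. Run tenfold dilutions of undamaged duplex, aiming for 90 to 110% efficiency, and keep the efficient test primer that best separates damaged from undamaged. Then mix damaged and undamaged duplex to represent 0, 25, 50, 75 and 100% repair. You want around five cycles or more between the extremes.

5. Transfect each duplex separately at about 10 nM in 24-well plates, in triplicate, with a mock control. After two hours, wash and treat with Benzonase to remove external DNA. Harvest then and at 2, 4, 8 and 24 hours, and dilute extracts into your standard range.

6. For each sample, calculate ΔCt as test minus reference. Subtract the undamaged ΔCt at the same time point to get ΔΔCt, then take R = 2^(−ΔΔCt). Percent repaired is 100 × (R − B)/(1 − B), where B is R for untransfected damaged duplex. For example, R = 0.40 and B = 0.03 gives 38%.

Repeat on three days. Oligo trapped in endosomes never gets repaired, so expect a plateau below 100%, and use NTH1 knockdown to test whether the rise reflects excision. Keep PCR products away from your setup bench, because carryover looks exactly like repair.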